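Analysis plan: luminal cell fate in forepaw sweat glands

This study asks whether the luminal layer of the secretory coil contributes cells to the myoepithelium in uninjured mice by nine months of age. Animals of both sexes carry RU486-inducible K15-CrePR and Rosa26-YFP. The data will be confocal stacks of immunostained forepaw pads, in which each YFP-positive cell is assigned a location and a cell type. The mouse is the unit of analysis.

Induction age is the principal design constraint. The K15 promoter appears selective for luminal cells during gland morphogenesis but active in both coil layers later. Adult treatment lasting as little as two days marks long-lived myoepithelial cells, which at harvest would be indistinguishable from luminal progeny. We will therefore label pups and reach nine months by lengthening the chase.

1. Following a pilot to set a dose suitable for pups, RU486 will be administered daily from postnatal day 5 (P5) through P9. Animals dosed later will be excluded from the main analysis, because specificity between P9 and P21 has not been charted. Separately housed litters will receive vehicle.
2. A subset of each litter will be collected at P22. K8 staining will define luminal cells, and smooth muscle actin will define myoepithelial cells.
3. Each animal's off-target fraction will equal its YFP-positive myoepithelial cells divided by all its YFP-positive coil cells. Continuation requires a fraction near zero and luminal labeling clearly above the vehicle level. If either condition fails, we will revisit induction, trying a lower P5–P9 dose for off-target labeling or validating an alternative luminal driver.
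4. Induced littermates will be collected at P270 with no additional RU486. Vehicle animals of the same age will provide the estimate of drug-independent recombination in each layer.
5. Endpoint and baseline counts will be compared separately for coil, duct and epidermis. A fate change will be considered only where myoepithelial labeling is greater than baseline contamination and leak together could produce.

Support for this window is limited. Outcomes elsewhere are mixed, and the age effect is inferred across experiments that may differ in dose or reporter. Before committing the full cohort, the experimenter must check it with an adult-induced group carrying the same YFP reporter. That group is expected to show labeling in both layers and will not be used to infer which layer produced a cell.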